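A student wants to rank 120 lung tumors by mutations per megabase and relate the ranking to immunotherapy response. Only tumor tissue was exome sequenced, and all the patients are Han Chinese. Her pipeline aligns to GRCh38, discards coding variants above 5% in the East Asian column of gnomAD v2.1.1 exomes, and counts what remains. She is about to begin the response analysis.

1. Her only frequency source is an old release lifted to GRCh38. Why does that matter at 5%?

Very common alleles can be missing entirely, so they survive and inflate her counts.

2. What should she do before ranking?

She should reannotate normalized calls, keep blanks distinct from zero, and remove variants exceeding 5% in any current ancestry-matched exome, genome or local database.

3. How much could change?

Updating the exomes may increase removals by tens of percent. Evidence across pipelines is limited, so she should compare both releases on identical calls.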